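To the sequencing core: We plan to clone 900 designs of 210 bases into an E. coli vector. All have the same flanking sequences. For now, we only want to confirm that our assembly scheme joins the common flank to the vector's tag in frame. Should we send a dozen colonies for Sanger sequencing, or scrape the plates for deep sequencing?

Send the dozen colonies. A small sample of a cloned pool does raise a question, since recovery steps can favour some sequences and hide others. The original nCounter microRNA panel can overlook miR-124 even where it predominates. Cloning may well skew your pool, and if you were trying to collect all 900 designs, amplicon frequencies could promise many that picking would never deliver.

But skew changes which designs you meet, and your question has the same answer for all of them. Every design carries the same flank, so a favoured clone displays the intended junction just as well as a rare one.

Pick twelve well-separated colonies, prepare their plasmids, and use a vector primer that reads through the tag and into the insert. Check the frame in the insert-bearing clones. Deep sequencing is unnecessary for that decision.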